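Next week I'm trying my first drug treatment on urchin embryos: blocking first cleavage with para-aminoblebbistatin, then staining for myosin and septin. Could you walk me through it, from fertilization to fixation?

I'd add 100 µM para-aminoblebbistatin about 20 minutes after fertilization and start fixing when the controls are furrowing. If possible, pilot 25, 50 and 100 µM first and use the lowest dose that blocks cleanly, watching for partial furrows at the lower doses.

1. Prepare a 20 mM stock in dry DMSO and freeze aliquots. A 1:200 dilution, made while vortexing, gives 100 µM, so your control is 0.5% DMSO.
2. Spawn adults by injecting 0.5 to 1 mL of 0.5 M KCl. Collect eggs into filtered seawater and wash twice. Keep sperm undiluted on ice.
3. Fertilize with sperm freshly diluted to roughly 1:10,000, in seawater containing 1 mM 3-aminotriazole to keep the envelopes soft. Continue if over 90% raise envelopes.
4. Within about ten minutes, strip the envelopes through nylon mesh sized for your species, since they exclude antibodies. Wash gently and culture as a sparse layer, using calcium-free seawater if they clump.
5. At 20 minutes, split into premixed drug and DMSO dishes. Keep them under foil and check small samples in dim light, since several minutes of intense white light can release the block, apparently by inactivating the drug. Expect cleavage at about two hours for Strongylocentrotus purpuratus at 15°C, or 90 minutes for Lytechinus pictus at 18°C.
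6. Fix both groups from the covered dishes when the first controls indent, when half are furrowing, and ten minutes later, because the ring is short-lived. Treated embryos can lag, so fix more 20 to 30 minutes after the controls divide. Keep some alive to confirm that the block holds.
7. Use the fixation validated for your antibodies. Otherwise, split samples between methanol at −20°C for 20 minutes and 3.7% formaldehyde in an isotonic buffer with 0.1% Triton for 30 to 45 minutes, working in a hood. Rehydrate methanol samples gradually, then wash everything three times in PBS with 0.1% Triton, letting embryos settle by gravity.

Include a DNA stain and a secondary-only control. Two nuclei in an uncleaved cell show that mitosis continued while cytokinesis failed. Myosin and septin may still gather at the equator, since the drug inhibits the motor without necessarily preventing recruitment. If treated embryos divide even in the dark, try fresh stock and add it straight after stripping.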